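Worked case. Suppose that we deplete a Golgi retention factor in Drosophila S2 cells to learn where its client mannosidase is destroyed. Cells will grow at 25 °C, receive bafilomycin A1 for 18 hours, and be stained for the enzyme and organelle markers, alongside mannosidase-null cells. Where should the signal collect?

Nonspecific staining is the familiar concern, but the null cells will define it. The subtler weakness is that one drug is trusted to change one process. If it also touches a second, the readout blends the two. In mildly acidic conditions, the glutamate receptor blocker DL-AP5 also boosts an acid-sensing channel, possibly hiding the protection it gives neurons.

Bafilomycin removes acidity from the Golgi as well as lysosomes. In mammalian cells, long exposure can rescue a poorly retained protein within the Golgi, probably by stalling export. In fly cells this is only a suspicion, but a Golgi signal is plausible and could falsely suggest that lysosomes are uninvolved.

Since the treated pattern need not show the normal destination, check it against lysosomes isolated without bafilomycin from control and depleted cells. Blot for intact enzyme and for fragments, which staining can miss. Prepare each sample with and without 24 hours of E64d, leupeptin and pepstatin A, because digestion can erase the evidence of arrival.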